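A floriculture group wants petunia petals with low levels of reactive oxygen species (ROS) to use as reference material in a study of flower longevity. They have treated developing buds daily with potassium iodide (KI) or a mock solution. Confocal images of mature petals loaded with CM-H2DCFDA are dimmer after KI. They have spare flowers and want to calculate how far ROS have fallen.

Stain sibling petals for superoxide with dihydroethidium before calling them low in ROS. Each image records background plus a signal reflecting dye oxidation, multiplied by gain. At fixed, unsaturated settings, gain cancels in R = (treated − background)/(mock − background). CM-H2DCFDA roughly tracks H2O2, so its R leaves superoxide undetermined. Because H2O2 appears to restrain superoxide, removing one can raise the other. Each dye therefore needs its own R. In repeatedly KI-treated Arabidopsis petals, expect dihydroethidium R above one. That evidence is only images, and findings elsewhere are mixed, so check petunia directly. Opposing ratios indicate a shifted balance, whose effects cannot be assigned solely to H2O2 loss.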